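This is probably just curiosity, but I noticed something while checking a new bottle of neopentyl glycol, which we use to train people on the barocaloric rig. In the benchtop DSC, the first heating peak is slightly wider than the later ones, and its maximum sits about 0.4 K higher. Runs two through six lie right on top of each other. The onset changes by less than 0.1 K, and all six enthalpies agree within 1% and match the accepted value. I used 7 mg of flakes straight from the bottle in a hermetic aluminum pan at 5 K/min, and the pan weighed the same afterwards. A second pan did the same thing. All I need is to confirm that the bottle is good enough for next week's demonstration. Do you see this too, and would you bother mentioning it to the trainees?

Your bottle is fine for the demonstration, and that first-run difference is common. Loose flakes touch the pan at only a few points, so thermal lag broadens the peak and delays its maximum. Once in the soft plastic crystal phase, they settle against the base and later runs overlay. Onset and enthalpy are what matter here, and both are steady.

I'd give it a minute with the trainees, since your overlay shows nicely why we quote onsets and usually report the second heating. If you want matching curves on the day, cycle the sample once to about 60 °C beforehand.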